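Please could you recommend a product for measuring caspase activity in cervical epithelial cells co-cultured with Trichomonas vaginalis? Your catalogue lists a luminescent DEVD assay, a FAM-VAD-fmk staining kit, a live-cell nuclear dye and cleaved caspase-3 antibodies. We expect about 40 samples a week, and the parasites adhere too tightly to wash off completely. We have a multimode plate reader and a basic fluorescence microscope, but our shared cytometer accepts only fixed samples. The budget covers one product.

I recommend a cleaved caspase-3 antibody, used for immunofluorescence. Choose one against the Asp175 cleavage site that is validated for staining human cells, preferably directly conjugated if you don't already have a fluorescent secondary.

The deciding factor is the attached parasites. T. vaginalis is rich in cysteine proteases that may cleave peptide substrates or bind fmk probes, so the other products could report parasite activity as host caspase activity. The antibody avoids that chemistry, lets you see which cell is positive and works on fixed samples.

For 40 samples a week, I would proceed as follows.

1. Grow the cells in a 96-well imaging plate, or on coverslips if your microscope is upright. Include uninfected cells, parasites alone and a positive control such as 1 µM staurosporine for about four hours.

2. Fix in 4% formaldehyde for 15 minutes, permeabilise in 0.1 to 0.3% Triton X-100 for 10 minutes and block in 5% serum for an hour.

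3. Stain overnight at 4 °C at the datasheet dilution, add secondary if needed and counterstain with DAPI. About 50 µl per well keeps antibody use low.

4. Score the percentage positive among at least 200 epithelial cells per sample. Their nuclei are much larger than those of the parasites.

Trichomonas strips monolayers, so record cells per field and spin down and stain the floating cells too. Extensive loss with little staining may reflect caspase-independent killing, and an initial time course at roughly 2, 6 and 24 hours will help you avoid missing an early peak.

If counting becomes laborious, the same antibody can serve on your fixed-sample cytometer, provided it is also validated for flow. The luminescent assay would be the faster choice for parasite-free experiments, while the live-cell dye, if it is a caspase substrate, is better for kinetics but would need validating against the antibody.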